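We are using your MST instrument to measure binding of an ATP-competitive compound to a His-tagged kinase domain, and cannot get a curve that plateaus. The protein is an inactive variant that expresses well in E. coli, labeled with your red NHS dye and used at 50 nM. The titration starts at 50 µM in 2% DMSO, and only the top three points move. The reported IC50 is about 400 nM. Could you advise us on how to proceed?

Most likely your inactive variant binds the compound much more weakly than the active enzyme behind the IC50, particularly if the catalytic lysine or DFG motif is mutated, or binding requires activation loop phosphorylation. Even a conservative catalytic aspartate substitution can weaken ATP binding, though this may not hold for your kinase or compound. Please run active wild type alongside it to check. If only wild type binds well, try another inactivating substitution.

If both bind weakly, NHS labeling may be modifying the ATP-site lysine. Switch to RED-tris-NTA labeling of the His tag, and test a known binder. A thermal shift on unlabeled protein provides an independent check.

If only your compound fails, prepare fresh stock and check its solubility. Extend the titration to 200 µM only if it stays dissolved, keeping DMSO at 2% throughout and including 0.05% Tween 20.

Also inspect those top three points for bumpy traces or changed initial fluorescence, since aggregation or optical interference can mimic binding.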